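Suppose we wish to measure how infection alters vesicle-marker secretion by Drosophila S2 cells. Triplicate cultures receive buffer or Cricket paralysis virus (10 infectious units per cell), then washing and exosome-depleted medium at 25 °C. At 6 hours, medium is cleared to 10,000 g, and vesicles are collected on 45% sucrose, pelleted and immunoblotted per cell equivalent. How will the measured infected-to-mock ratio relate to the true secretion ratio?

If this ratio came out wrong despite clean-looking blots, I would first suspect the origin of the material in the medium. Cricket paralysis virus eventually lyses S2 cells, and small membrane fragments could survive the 10,000 g spin, collect on sucrose and carry vesicle markers. Because secretion exports only a small share of cellular marker, even several percent extra lysis could matter. But six hours at 25 °C is still early: host translation is shut down and progeny are accumulating, while membranes generally remain intact and substantial lysis comes later. I therefore expect little debris, and dye exclusion at harvest would readily confirm that.

Could virus itself distort the measurement? Washing removes most inoculum, and free virions are denser than 45% sucrose, so they tend to enter the cushion while vesicles stay above it. Any carried over would not register with an antibody to a host marker. They could skew loading by total protein, but loading per cell equivalent avoids that.

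I also consider the denominator. Mock cells keep dividing while infected cells may stop, but with a doubling time of about a day, the difference is at most roughly 20% by harvest and about half that averaged over the collection period. That would matter only for a very small effect.

I expect the measured infected-to-mock ratio to approximate the true marker secretion ratio, within ordinary immunoblot precision, since recovery losses should be similar in both arms. It describes marker released per cell, which need not equal the change in vesicle number.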